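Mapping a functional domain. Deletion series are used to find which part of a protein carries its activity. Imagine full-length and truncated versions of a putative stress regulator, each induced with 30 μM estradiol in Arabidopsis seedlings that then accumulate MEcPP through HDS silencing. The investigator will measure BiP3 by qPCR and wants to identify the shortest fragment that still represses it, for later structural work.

Judged against its own vehicle control, even an inactive fragment will appear to repress, because estradiol itself weakens BiP3 induction in these seedlings. The series must therefore include the stressed parental line, with and without estradiol.

Express each replicate as Ct(reference) − Ct(BiP3), and calculate every line's mean change with estradiol. Subtract the parental change, testing the remainder as a genotype × estradiol interaction. Advance the shortest fragment whose decrease clearly exceeds the parent's. If even the full-length protein merely matches the parent, suspend the mapping.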